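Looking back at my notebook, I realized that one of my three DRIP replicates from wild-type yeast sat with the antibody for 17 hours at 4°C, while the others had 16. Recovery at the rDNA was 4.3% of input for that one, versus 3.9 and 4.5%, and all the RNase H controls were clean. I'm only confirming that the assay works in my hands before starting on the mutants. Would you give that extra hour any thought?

No, I wouldn't. Binding should be at or near its plateau after an overnight incubation at 4°C, and 4.3% sits right between your other two values. With that agreement and clean RNase H controls, the assay is working, so keep all three replicates and start on the mutants.

Run a wild-type sample alongside each batch, since recovery usually varies more between days than within one. If you haven't already, add a weakly transcribed negative locus and a single-copy positive locus, because the abundant rDNA won't tell you how well you can detect weaker signals.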